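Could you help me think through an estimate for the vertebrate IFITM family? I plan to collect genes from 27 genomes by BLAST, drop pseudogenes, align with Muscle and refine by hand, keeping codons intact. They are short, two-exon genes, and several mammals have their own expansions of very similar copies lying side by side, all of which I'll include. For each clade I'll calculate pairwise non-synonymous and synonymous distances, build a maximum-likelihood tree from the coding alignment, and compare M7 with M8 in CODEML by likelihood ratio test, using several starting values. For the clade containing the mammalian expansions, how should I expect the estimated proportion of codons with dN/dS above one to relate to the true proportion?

Each step does something besides its intended job. BLAST collection favours similar copies, and dropping pseudogenes removes possible sequence donors. Muscle and hand refinement preserve the reading frame but can pair non-homologous codons, mimicking replacements. Among very similar copies, that error should be small and mostly confined to the ends.

The more consequential step is fitting one tree. Similar tandem copies are good substrates for gene conversion and unequal crossing over, which give different stretches different histories. Forced onto one tree, a variant copied between paralogues looks like repeated independent substitutions. M7 and M8 assume a uniform synonymous rate, so codons with these extra apparent changes can be assigned to the class with dN/dS above one. In genes this short, a few tracts could affect a substantial share of codons, and exchange is likely across several expansions. Multiple starting values only improve optimization of the same misspecified model.

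The estimated proportion is therefore likely to be too high, and the likelihood ratio test may be falsely significant, although some selection may be real. The size of the excess requires testing. Screen with GARD or GENECONV, then refit using segment-specific trees or without converted copies. Since short tracts can escape detection, also compare a set containing one copy per expansion.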